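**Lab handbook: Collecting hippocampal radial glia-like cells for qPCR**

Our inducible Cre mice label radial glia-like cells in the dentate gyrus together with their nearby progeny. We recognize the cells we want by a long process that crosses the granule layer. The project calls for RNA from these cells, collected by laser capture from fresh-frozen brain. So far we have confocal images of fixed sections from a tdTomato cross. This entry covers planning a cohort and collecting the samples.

1. **Decide whether you need to see processes.** This project does. For projects needing only somata, pilot the existing tdTomato cross before switching. Embed fresh, because snap-freezing first loses signal. Barely warm sections onto precooled slides, keep them frozen, and move rapidly through 70%, 95% and 100% ethanol and xylene. Whether processes remain visible this way is untested.

2. **For shape, use ChR2-YFP or eNpHR3.0-YFP.** This choice matters most. Freezing and thawing damage membranes, and soluble reporters vanish within minutes of air-drying. Even farnesylated GFP fails. Direct fusions to multipass transmembrane proteins stay visible through drying and solvents. Reject constructs with a 2A or IRES before the fluorophore, since these leave it soluble.

3. **Label roughly one cell in ten.** Crowded processes merge and cannot be traced.

4. **Rehearse on unfixed tissue at the capture microscope.** Fixed sections hide reporter loss. Evidence for the fusions is qualitative and limited to mouse dentate gyrus and cultured cells, so confirm that radial processes show.

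5. **Cut at 10–12 µm and air-dry for five minutes.** Just before capture, remove water with 75%, 95% and 100% ethanol for 30 seconds each, then xylene for one minute.

6. **Identify cells at about 40× and capture their somata promptly.** The signal bleaches. Lyse each batch within about an hour to protect the RNA.

7. **Pool 100–300 somata on one extraction column.** Each yields only about 2–3 pg, so amplify with a low-input kit before qPCR.

8. **Collect unlabeled neighbors separately.** Look for roughly tenfold reporter mRNA enrichment in labeled cells, and confirm identity with markers. Overlapping somata cause some contamination.

9. **Check integrity on several thousand cells.** A few hundred provide too little RNA. An integrity number around 7 is realistic.

10. **Review your target genes.** These anchors are working channels or pumps and could influence expression.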